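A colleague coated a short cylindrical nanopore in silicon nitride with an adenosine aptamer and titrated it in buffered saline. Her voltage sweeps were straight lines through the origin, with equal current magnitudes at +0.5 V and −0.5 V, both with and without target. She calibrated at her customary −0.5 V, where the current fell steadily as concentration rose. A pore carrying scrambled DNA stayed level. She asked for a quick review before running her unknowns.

The sweeps are straight and symmetric, so this pore does not rectify. Polarity matters in rectifying pores, where aptamer switching alters both the layer's charge density and its ion permeability, and the two effects add on the low-current branch while tending to cancel on the high-current branch. Her pore has no such unequal branches. Binding changes its conductance by the same fraction in both directions, so reversing the bias would gain nothing. Her calibration at −0.5 V stands, and she can run the unknowns as planned.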